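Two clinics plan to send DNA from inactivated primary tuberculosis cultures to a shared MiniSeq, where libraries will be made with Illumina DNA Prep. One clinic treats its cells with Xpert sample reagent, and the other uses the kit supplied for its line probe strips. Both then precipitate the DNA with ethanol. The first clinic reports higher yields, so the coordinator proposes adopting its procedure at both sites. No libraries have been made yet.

**1. Does the larger yield identify the better procedure?**

No, because quantity does not show whether DNA can become a library. Xpert buffer extracts can fail despite high readings, even after precipitation or CTAB purification. The coordinator should avoid that route.

**2. Should the second clinic's kit, GenoLyse, be excluded for being alkaline?**

It should be tested. Strand separation would seem to rule out tagmentation, but GenoLyse DNA can rival CTAB DNA when precipitation is followed by bead purification. Dissolve each washed, dried pellet in 20 µL of water, clean it with the same volume of AMPure XP and proceed to DNA Prep.

**3. How should the shared procedure be chosen?**

Run a PCR for approximately 600 bp of a mycobacterial target on both clinics' extracts. Failure to amplify warns of an unsuitable method. Take those that pass forward and assess library concentration, fragment length, mapped fraction and depth. Since reliability is not well established, include poorly growing cultures from both sites, with CTAB preparations for reference, before standardising.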